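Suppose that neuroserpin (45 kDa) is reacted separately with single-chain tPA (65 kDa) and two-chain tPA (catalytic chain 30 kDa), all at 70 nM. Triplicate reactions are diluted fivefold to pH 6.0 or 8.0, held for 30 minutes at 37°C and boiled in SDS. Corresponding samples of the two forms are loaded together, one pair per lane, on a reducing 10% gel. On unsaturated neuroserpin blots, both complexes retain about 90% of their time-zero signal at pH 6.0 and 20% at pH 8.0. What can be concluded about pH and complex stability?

Both complexes are much more stable at pH 6.0 than at pH 8.0, with no evident difference between the tPA forms. Assuming first-order decay, the half-lives are roughly 200 minutes and 13 minutes respectively, about a fifteenfold difference, although the longer estimate is imprecise because so little was lost.

Sharing a lane would matter if the bands overlapped, but reduction separates the chains of two-chain tPA, leaving its complex near 75 kDa and the single-chain complex near 110 kDa. A 10% gel easily resolves these from each other and from free neuroserpin, so each unsaturated band can be measured independently. The losses are consistent with faster hydrolysis of the acyl-enzyme bond at higher pH.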